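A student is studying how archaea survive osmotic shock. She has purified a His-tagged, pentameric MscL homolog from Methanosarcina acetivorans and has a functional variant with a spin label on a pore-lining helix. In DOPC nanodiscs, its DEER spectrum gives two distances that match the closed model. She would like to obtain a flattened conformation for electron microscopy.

Question 1. Which lipid should she test next, and why?

She should test DSPC. Shorter DMPC looks attractive because thin liposome membranes favor flattening, but that rule can fail inside a scaffold. The E. coli channel remains closed in DMPC discs and mostly expands in DSPC discs.

Question 2. Should she heat DSPC to its 55 °C transition during assembly?

No, the effect is obtained far below it, and warming has not been tested. She should incubate protein, untagged MSP1D1 and detergent-solubilized lipid at about 1:1:80 for 40 minutes at room temperature, then remove detergent with beads overnight at 4 °C. Cold alone is insufficient, since DMPC handled this way does not expand the E. coli protein.

Question 3. What would justify imaging?

Transfer to archaeal channels is unproven, so she needs another DEER measurement. With measured distribution P and simulated closed distribution Q each summing to one, she calculates the overlap, Σ√(PQ), and earth mover's distance, Σ|F_P − F_Q|Δr, where F is cumulative probability and Δr is bin width. Repeat preparations should give less overlap and greater distance than DOPC.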